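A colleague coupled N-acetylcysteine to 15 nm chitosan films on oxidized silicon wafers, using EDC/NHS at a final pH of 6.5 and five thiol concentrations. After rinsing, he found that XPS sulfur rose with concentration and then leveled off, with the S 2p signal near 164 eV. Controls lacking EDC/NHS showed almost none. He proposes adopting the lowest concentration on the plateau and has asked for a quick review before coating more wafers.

His choice is reasonable. Sulfur becomes a misleading guide when a very thin, adsorbed chitosan layer rests on a surface that binds thiols, such as gold. There, excess reagent can apparently take over the metal and release the polymer, so the concentration has to be limited by film retention before loading is considered.

These films are on oxidized silicon. Thiols have no comparable affinity for that surface, so the competition that would strip the coating is absent. He has no reason to search for a metal thiolate peak or to lower his concentration to a limit intended for gold.

The ordinary reading therefore holds. The peak position fits thiol or disulfide, and the nearly blank controls argue against simple adsorption. He also kept the pH at a value that avoids dissolving chitosan in acid. The plateau shows that further reagent brings little further loading under these conditions.

He should go ahead with the lowest concentration that reaches it, keeping the pH, reaction time and rinsing the same for the remaining wafers.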